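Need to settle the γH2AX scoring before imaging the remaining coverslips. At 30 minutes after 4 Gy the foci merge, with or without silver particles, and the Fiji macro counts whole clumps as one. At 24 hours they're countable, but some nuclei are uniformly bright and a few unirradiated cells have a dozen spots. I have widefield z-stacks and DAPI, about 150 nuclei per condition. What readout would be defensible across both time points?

Use background-subtracted integrated γH2AX intensity per nucleus at both times, since merging doesn't undermine it. Keep foci counts as a secondary readout at 24 hours.

- Fix exposure using your brightest 30 minute sample, avoiding saturation. Segment on DAPI and measure flat-field-corrected sum projections of equal depth.
- Score uniformly bright nuclei separately by a preset rule and report their percentage, as they may reflect apoptosis or replication stress.
- Keep the spotty controls, which are probably in S phase. Use integrated DAPI to compare similar DNA contents, since G2 arrest raises signal.
- Compare with time-matched unirradiated cells, with and without silver.

Your 150 nuclei are reasonable per replicate, but score blind and run statistics on at least three independent experiments. If you need early counts, add a 0.5 to 1 Gy condition.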